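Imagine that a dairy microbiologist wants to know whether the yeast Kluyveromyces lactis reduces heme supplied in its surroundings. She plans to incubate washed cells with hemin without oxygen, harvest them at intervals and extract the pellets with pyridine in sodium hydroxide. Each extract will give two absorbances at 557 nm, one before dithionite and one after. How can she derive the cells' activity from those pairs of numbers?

Start by extracting anaerobically with 10% pyridine in 0.2 M NaOH, allowing 1–2 minutes, removing the cells and then raising pyridine to 20%. The algebra shows why extraction matters.

Let C be the extract's heme concentration, f the fraction reduced at harvest, and k the ferrous signal per unit concentration. After blank and baseline correction, the first reading is approximately kfC. Dithionite reduces everything, so the second is kC. Therefore, 100 × first / second estimates 100f, and its slope against incubation time gives activity.

Now let the first signal gain an amount d(t) during handling time t. The estimate becomes 100f + 100d(t)/(kC), so taking the ratio does not cancel the gain.

Such a gain can occur when yeast pellets are extracted with 40% pyridine, although it is an open question for K. lactis. She should therefore rescan 10%, 20% and 40% extracts of matched pellets over time, alongside cell-free hemin at matching final pyridine. If only extracts gain signal, she should take the lowest stable concentration with adequate recovery. If none does, she should fit her slope using 10% extracts.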